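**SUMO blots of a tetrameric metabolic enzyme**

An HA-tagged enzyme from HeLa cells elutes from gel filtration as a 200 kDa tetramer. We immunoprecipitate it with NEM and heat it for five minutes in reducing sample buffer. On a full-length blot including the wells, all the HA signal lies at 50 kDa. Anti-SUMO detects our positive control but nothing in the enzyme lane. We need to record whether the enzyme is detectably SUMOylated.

Keep the standard preparation and record that SUMO was not detected under these conditions.

1. Note the enzyme's position on the SDS gel. Hidden epitopes are a concern when an oligomer survives electrophoresis in SDS, and such samples can need prolonged incubation in 2× loading buffer to release monomers. This enzyme already runs entirely at its subunit mass. Gel filtration describes its native state, which the ordinary preparation has disrupted.
2. Leave the heating time at five minutes. No oligomer remains to be separated, and further heating would risk damaging the protein.
3. Inspect the region around 65–70 kDa and above with both antibodies, because each attached SUMO adds roughly 15–20 kDa. Here neither antibody shows a shifted species.
4. File the control image and the lysis conditions with the result. The positive control shows that detection worked, and NEM limits loss of conjugates during handling.
5. State the growth conditions and the SUMO antibody used. As with any Western blot, a rare conjugate could fall below the detection limit.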